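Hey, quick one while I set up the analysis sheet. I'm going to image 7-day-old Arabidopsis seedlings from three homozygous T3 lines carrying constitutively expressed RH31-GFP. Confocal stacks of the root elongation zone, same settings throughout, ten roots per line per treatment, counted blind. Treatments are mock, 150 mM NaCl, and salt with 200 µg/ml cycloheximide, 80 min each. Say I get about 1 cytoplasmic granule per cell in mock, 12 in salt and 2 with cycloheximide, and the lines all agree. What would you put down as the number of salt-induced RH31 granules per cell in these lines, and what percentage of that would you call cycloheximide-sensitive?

Salt adds 12 − 1 = 11 granules per cell, and cycloheximide removes 12 − 2 = 10 of them.

One concern is that GFP itself could clump under salt. Roughly 0.3 osmolar of added salt causes some water loss, but even a twofold concentration should leave GFP soluble. Such clumping should also persist in cycloheximide, which suppresses stress granules by trapping mRNA on polysomes. Only about one granule above baseline survives, so simple tag aggregation can explain little. Tagging and constitutive expression could shift the count relative to native RH31, but the question concerns these lines.

Cycloheximide might instead deplete the fusion protein. At about 0.7 mM it should stop translation within minutes, comparable to or faster than granule assembly, while a typical protein lifetime of many hours allows little loss in 80 minutes. Retained diffuse fluorescence in the same stacks would confirm this.

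The sheet should show about 11 salt-induced RH31-GFP granules per cell, of which 10/11, or about 90%, are cycloheximide-sensitive. This uses mock as the shared baseline. The 83% obtained from 10/12 is the reduction in total granules.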